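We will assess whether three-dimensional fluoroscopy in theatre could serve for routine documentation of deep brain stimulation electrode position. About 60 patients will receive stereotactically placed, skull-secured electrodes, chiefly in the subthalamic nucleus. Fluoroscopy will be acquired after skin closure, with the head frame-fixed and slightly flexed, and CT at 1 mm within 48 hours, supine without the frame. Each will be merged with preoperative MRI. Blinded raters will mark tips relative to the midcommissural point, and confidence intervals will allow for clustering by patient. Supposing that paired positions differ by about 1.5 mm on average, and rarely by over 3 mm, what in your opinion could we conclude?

I start with what both scans respond to, which is dense metal relative to bone. Neither shows the subthalamic nucleus, so each coordinate combines the electrode's real position, the marking of a tip within its artefact, and registration to MRI. Marking and registration errors of roughly 0.5 to 1 mm per method could readily produce a three-dimensional difference of 1.5 mm with no movement at all.

Could the tip really move between scans? Air enters during surgery, and its absorption, along with the change in head posture, lets the brain settle. To explain the disagreement, however, this would have to move tips by a millimetre or more in most patients. Air mainly displaces the frontal cortex, while these tips lie deep and near the midline on leads anchored to the skull. Both scans also follow closure, and absorption is often incomplete at 48 hours. I would expect a few tenths of a millimetre typically, with more after large air collections. An independent 0.5 mm shift within a 1.5 mm total still leaves about 1.4 mm. Such movement would also tend to make agreement look worse, so it is unlikely to flatter fluoroscopy.

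What would I see if fluoroscopy were not locating the electrodes usefully? Poor bone detail or metal artefact should give failed merges, frequent large discrepancies or a consistent offset. Rare differences above 3 mm argue against the first two, and signed differences along each axis will reveal the third.

I would conclude that fluoroscopy agrees with early CT to about 1.5 mm and is a reasonable substitute for routine documentation of electrode position. That figure includes the errors of both methods, so it is not fluoroscopy's own accuracy. I would report the limits of agreement and retain CT or MRI when haemorrhage is a concern or when a revision decision turns on a millimetre or two.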